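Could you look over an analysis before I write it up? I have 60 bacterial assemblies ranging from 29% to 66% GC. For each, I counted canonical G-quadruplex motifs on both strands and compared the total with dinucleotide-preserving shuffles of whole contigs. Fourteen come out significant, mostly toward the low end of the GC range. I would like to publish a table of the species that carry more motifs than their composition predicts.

Retest before making that table, because most of the fourteen may drop out. Low-GC genomes often hold their motifs in guanine-rich stretches at least a kilobase long. Chance matches climb steeply with guanine content, so spreading those guanines across a contig understates the expected count.

Cut each contig into non-overlapping 1-kb windows, shuffle each with dinucleotides preserved, reassemble in order, and scan as before. Do this 1,000 times and calculate p = (1 + shuffles reaching your observed count)/1,001. List a species as enriched only if it passes this test.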